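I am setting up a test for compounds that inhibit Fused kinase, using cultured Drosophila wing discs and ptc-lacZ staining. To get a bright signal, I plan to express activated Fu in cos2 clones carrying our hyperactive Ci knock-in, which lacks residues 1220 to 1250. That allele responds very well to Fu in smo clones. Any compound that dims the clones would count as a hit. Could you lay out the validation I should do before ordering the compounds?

Scoring dimmer clones as hits could discard the inhibitors you want. Your deletion removes the Fu site S1230. Without Cos2, activated Fu often lowers the activity of Ci missing a site cluster, even when that variant responds strongly with Cos2 present. A real inhibitor might therefore brighten these clones or do nothing, while compounds that merely harm the tissue would pass.

Use wild-type Ci if you keep the cos2 background, since Fu roughly doubles its activity there. Alternatively, use the deletion with Cos2 present. Validate the choice as follows.

1. Check the deletion against all reported Fu sites, including S218, S286/T294, S1230 and S1382. Retained sites do not guarantee stimulation.
2. Make each knock-in the only Ci source, and include wild type at the same dose in every background.
3. Measure activity in cos2 clones without added Fu and in discs lacking Fu kinase activity. The deletion may be nearly maximal from Cos2 loss alone.
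4. Measure smo and smo cos2 clones, each with and without activated Fu, under your culture conditions. Divide clone intensity by the anterior-posterior border intensity of untreated wild-type discs from the same experiment. The Fu effect is activity with Fu minus activity without it. Test this two-sided, and screen only in a genotype where it is large and positive.
5. Compare borders with and without Fu kinase activity before dismissing an allele as unresponsive.

Confirm that Fu raises wild-type Ci activity in cos2 clones. Stain full-length Ci to recognize changes in abundance, and score anterior Engrailed, because ptc-lacZ can saturate and Engrailed can repress ci. A hit should move the signal toward the matching baseline without added Fu.

The reversal is supported by limited work with membrane-tethered Fu, so let this pilot decide, and use point mutants before attributing it to S1230. Do not assume that it applies to normal border signaling or vertebrate Gli proteins.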